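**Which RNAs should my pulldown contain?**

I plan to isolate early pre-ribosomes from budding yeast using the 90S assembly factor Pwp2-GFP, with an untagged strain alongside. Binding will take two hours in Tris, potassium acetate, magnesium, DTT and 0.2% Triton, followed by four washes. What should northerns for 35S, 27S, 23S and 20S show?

**Best answer**

Abundant RNA sticking to beads is the familiar concern, but your untagged strain measures that.

A subtler question is whether collecting something strips away what it holds on to, as harvesting heart-tissue outgrowth with protease probably strips the dish's adhesive coating. This requires an attachment that the treatment can undo. The exportin Crm1 has one: in your buffer it can lose all its pre-rRNAs, whereas phosphate/NaCl with EDTA, fluoride, vanadate and 0.2% NP-40 recovers 35S, 27S and 20S.

Your bait, though, is an ordinary assembly factor, for which the standard buffer works. No exportin contact has to survive. Keep your protocol, and expect enrichment of 35S and 23S, with the later 27S and 20S near background.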